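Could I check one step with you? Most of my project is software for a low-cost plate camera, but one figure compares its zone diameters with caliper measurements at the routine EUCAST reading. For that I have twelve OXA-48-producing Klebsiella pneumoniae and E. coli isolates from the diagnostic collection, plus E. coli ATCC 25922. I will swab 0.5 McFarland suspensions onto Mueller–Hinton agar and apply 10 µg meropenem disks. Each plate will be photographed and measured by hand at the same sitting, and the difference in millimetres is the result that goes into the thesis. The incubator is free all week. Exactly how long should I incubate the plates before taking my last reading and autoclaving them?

The quantity going into the thesis is the difference between two measurements of the same zone at the same moment. Incubation needs to produce the kind of plate a routine laboratory would read, and for these organisms EUCAST specifies 18 ± 2 hours at 35 ± 1 °C in air.

The resistance mechanism is the obvious reason to wonder about going longer. OXA-48 hydrolyses meropenem rather weakly, so producers can give fairly large zones, and further growth might alter the edge or bring up colonies within it. That would matter if you were investigating resistant subpopulations or trying to detect carbapenemase production. These isolates are already characterised, however, and a susceptible-looking zone is just as valid a test of the camera as a small one. A later reading would also fall outside the conditions your figure claims to represent.

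Colonies inside a zone or an indistinct margin could make the software and the person choose different edges. If that happens at the routine reading, it is part of the disagreement you are trying to measure, and extra incubation would not resolve it in any useful sense. Modest variation in inoculum, agar depth or disk potency changes the zone presented to both methods, so it largely drops out of the paired difference. ATCC 25922 already provides a check that the test is behaving normally.

Growth between the photograph and the caliper reading could create a false difference, but taking both at one sitting makes that negligible. Once those are recorded, nothing that subsequently happens on the agar can change your result, so the free incubator is no reason to keep the plates.

Incubate for 18 hours at 35 ± 1 °C in air, which sits in the middle of the permitted 16–20 hours. Photograph and measure the plates at that sitting, then autoclave them. I am confident that this single reading is all your figure needs.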